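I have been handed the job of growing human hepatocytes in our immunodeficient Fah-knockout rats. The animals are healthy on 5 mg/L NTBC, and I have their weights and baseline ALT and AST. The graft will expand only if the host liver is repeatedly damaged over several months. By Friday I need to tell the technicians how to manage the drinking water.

My instinct is to stop the drug and restart when weight drops, as with mice. But rats last only about ten days without it, and their weight does not dependably follow their enzymes. I would often be late. Could I simply lower the dose? Continuous 0.2 mg/L stretches survival to only about three weeks, so I must cap the duration too.

I will hand over dates: seven days on 0.2 mg/L, four on 5 mg/L, repeated throughout. Retrorsine, 30 mg/kg intraperitoneally, goes in on day −14 to hold back host cells. Cycling begins on day −7, and 2.5 million cells enter the portal vein on day 0.

Someone will want to give a lively rat two more days. I must forbid that, since nine-day phases could cost half my animals. Sickness or weight loss can only bring rescue or euthanasia forward.

The evidence is thin, and scheduling's separate contribution is unknown. I will first cycle a few untransplanted rats, checking survival, enzymes, and fibrosis. After transplantation, I will track human albumin.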